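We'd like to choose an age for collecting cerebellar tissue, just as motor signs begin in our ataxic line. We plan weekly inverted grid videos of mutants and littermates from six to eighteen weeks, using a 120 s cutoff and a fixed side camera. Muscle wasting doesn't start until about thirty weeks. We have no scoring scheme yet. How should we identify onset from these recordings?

You'll be looking for declining skill in animals that remain strong enough to compensate. In that position, the first change may be that something disappears from the repertoire. Manoeuvres that sacrifice support are probably affordable only while control is good, so early impairment can look like a tidier performance.

For your mutants, that could mean fewer moments with the hindpaws off the grid. Calling those moments errors would suggest improvement just as disease begins, and waiting for earlier falls could put your tissue collection weeks late.

Letting the hindlimbs go while the forepaws hold can reflect better function. Healthy mice do it many times as often as ataxic mice, which keep their hindpaws in place and stop briefly. Have the videos coded for age and genotype, and count these releases separately from missed grasps. Also count immobility episodes and sum their duration. A 3 s minimum would miss many, so try 1 s and settle it on pilot recordings. Divide by hanging time if that varies.

Look for the age at which mutants show persistently fewer releases and more immobility than littermates tested equally often. These measures haven't been established as markers of onset, so confirm that they track beam walking within each genotype before booking the collection.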